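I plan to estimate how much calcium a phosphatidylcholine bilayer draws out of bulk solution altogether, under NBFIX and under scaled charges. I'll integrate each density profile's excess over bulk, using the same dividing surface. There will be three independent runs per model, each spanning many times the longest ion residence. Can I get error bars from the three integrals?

**Best answer:** Slow calcium exchange is the usual objection, but your runs comfortably outlast it.

What caught my eye was counting by location, which inflates association whenever loose material shares a place with bound material. Soluble milk proteins, for example, can float with carbonate-extracted membranes, possibly through trapping, and be misclassified as attached. Likewise, hydrated calcium sits at the same depth as lipid-coordinated calcium, so your two models can have similar profiles even though NBFIX makes far fewer direct contacts.

That only misleads if you need to tell the two populations apart. You want the total drawn from bulk, and an excess ion contributes equally whether it touches a lipid or stays hydrated. Integrate each run's profile as planned, and report each model's mean and standard error with its bulk concentration.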